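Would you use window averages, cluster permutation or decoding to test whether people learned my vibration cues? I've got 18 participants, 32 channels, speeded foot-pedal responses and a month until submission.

I'd use window averages. With 18 participants and a month, one planned comparison gives you the best power and is quick to write up, provided you choose the window without looking at the condition difference.

Start with the pedal responses, since they are your most direct evidence of learning. Assuming the cues predict the target, compare each person's median correct reaction time for expected and unexpected targets across three or four blocks, and check errors too. An advantage that grows is the clearest sign, though fast learners may show it from the first block.

For the EEG, filter at about 0.1 to 30 Hz, use a 200 ms baseline and aim for at least 30 clean trials per cell. Pick one primary measure to suit the design:

- If cues sometimes mislead, use the target P3 at CPz and Pz, around 300 to 500 ms, which should be larger for unexpected targets.
- If cues signal when or whether to respond, with a gap of a second or so, use the contingent negative variation at FCz and Cz over the last 200 ms before the target.

Run a repeated-measures ANOVA with condition and session half, and report confidence intervals. You have 80% power only for paired effects of about dz = 0.7, so a null won't show that people failed to learn.

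Cue-locked effects, including the cue P3, may appear only when people use the cue to prepare. This may not hold everywhere, so check within participants: compare high- and low-probability cues matched on reaction time, then the fastest and slowest thirds of high-probability trials. If the effect vanishes with matching but reappears with speed, interpret it as cue use, and test knowledge separately by forced choice if you still can.

Foot movements produce activity near Cz, so faster pedalling can masquerade as a cognitive ERP difference. Plot response-locked averages as a check. Also, if the vibrations weren't counterbalanced, rely on the change over training, because physically different cues evoke different responses anyway.

Cluster permutation is better if you can't predict the timing or have already looked at the difference waves, although it won't establish precise onsets. Decoding is worthwhile with many trials and several vibrations per meaning, but otherwise it may simply distinguish the sensations.

I'd spend one week on behaviour and preprocessing, one on the ERPs, and keep two for writing.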